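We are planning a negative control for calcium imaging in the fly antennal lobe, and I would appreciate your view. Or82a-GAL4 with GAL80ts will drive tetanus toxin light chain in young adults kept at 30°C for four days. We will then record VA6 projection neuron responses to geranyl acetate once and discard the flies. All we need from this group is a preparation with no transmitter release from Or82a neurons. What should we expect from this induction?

Expect the direct receptor input to VA6 to be blocked. The toxin can also damage olfactory receptor axons, even with adult-only expression, and that matters when you measure their shape or need them to recover. Your control only requires output to be absent, and it serves that purpose whether or not the axons survive.

Warm inactive-toxin flies alongside the others, and compare projection neuron responses to confirm the block. There is no need to age the flies or lower the temperature, so use the full 30°C induction.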